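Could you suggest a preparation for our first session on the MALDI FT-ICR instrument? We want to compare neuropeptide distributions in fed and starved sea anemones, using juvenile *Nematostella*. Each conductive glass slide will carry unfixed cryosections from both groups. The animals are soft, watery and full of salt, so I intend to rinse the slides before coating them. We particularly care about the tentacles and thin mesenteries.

Most people would rinse, blow the slide dry with nitrogen, and switch to a desiccator if that looked too harsh. Both can split delicate tissue, probably because any evaporating liquid pulls on the pores it leaves. Slowing evaporation does not remove that pull, but critical point drying does.

1. Check that your slides fit the dryer, and photograph the sections.
2. Dip each slide in ice-cold 150 mM ammonium acetate for 10 s, followed by pure isopropanol for 30 s.
3. Submerge it straight away in isopropanol inside the chamber. Any drying on the way defeats the purpose.
4. Admit bone-dry liquid CO₂ gently, then purge for 4 min or until the alcohol is gone.
5. Maintain more than 1200 psi and 31 °C for 4 min. Keep the chamber warm as you bleed slowly to 550 psi, then vent and apply matrix.

Support for this is qualitative and limited to planarians. First dry adjacent anemone sections all three ways, scoring cracks, peptide intensity and signal beyond the tissue. If ordinary drying leaves them intact, use it.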